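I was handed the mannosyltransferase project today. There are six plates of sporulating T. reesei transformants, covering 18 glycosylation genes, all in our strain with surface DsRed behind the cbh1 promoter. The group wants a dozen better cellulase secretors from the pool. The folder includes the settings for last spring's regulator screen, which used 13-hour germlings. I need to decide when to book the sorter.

I should induce for about 72 hours on 2% cellulose before sorting. Glycosylation probably matters only under heavy secretion, so 13-hour germlings could hide improvements. Mycelium would clog the nozzle, so I'll make protoplasts (10 mg/mL lysing enzymes, 1 mg/mL cellulase, 30 °C, 1 M sorbitol). They keep usable DsRed signal despite losing their walls. I'll filter them and sort about 36 that outshine the identically treated parent, expecting a dozen to regenerate. The timing is unproven, so I'll harvest later if the profiles overlap and verify secretion in flasks.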